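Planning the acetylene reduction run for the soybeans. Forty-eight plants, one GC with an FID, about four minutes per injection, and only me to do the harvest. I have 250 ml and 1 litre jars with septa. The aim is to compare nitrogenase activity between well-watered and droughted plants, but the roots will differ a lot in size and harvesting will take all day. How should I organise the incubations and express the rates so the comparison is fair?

Run the plants in blocks containing both treatments, so time of day affects them equally. I'd do two days of 24 plants, ideally between 10:00 and 15:00, alternating watered and droughted plants and including block in the analysis.

Use the 1 litre jars throughout, since large roots can deplete oxygen in the small ones. Harvest each plant just before its assay, cut off the shoot and gently shake off the soil. Don't wash the roots or detach nodules, as both depress activity. Seal, replace 10% of the air with acetylene, and keep jars shaded at one temperature.

Sample at 5 and 15 minutes, starting a plant every 20 minutes or so if handling is slow. Store samples in evacuated gas-tight vials, alongside ethylene standards, and run the 96 injections later (about six and a half hours). Include acetylene-only blanks and roots without acetylene, and check linearity on spare plants first.

Calculate ethylene production from the slope, correcting headspace for root volume measured afterwards by displacement. Report µmol ethylene per hour both per plant and per gram of nodule dry weight, which separates having fewer nodules from having less active ones. Fresh weight would be biased by drought. You can freeze the roots and pick nodules later.

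Treat the rates as comparative, because disturbance and acetylene itself lower activity, often more in watered plants, which can understate the drought effect.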